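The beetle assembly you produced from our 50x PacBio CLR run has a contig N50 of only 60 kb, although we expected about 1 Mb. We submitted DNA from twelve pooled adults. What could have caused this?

The likeliest cause is the pooling. Twelve diploid adults contribute up to 24 haplotypes, and in an outbred beetle these can differ enough that the assembler breaks contigs wherever they diverge. Your 50x then amounts to only about 2x per haplotype. Short reads or lower true coverage could also contribute, and the existing data can separate these possibilities.

- If pooling is responsible, the assembly will usually be well above the expected genome size, with many duplicated BUSCOs and many contigs at low depth. Reassembling the raw reads with Canu and running purge_dups, or trying Flye if it wasn't used, may help, but is unlikely to reach 1 Mb.
- If the reads are too short to span repeats, expect a subread N50 below roughly 10 to 15 kb and contigs that end in repeats. Recalculate coverage using only the longest subread per molecule, since repeated passes inflate it. The fix is a new library from longer DNA.
- If beetle coverage is well below 50x, mapping the reads back will show low depth even over single-copy genes. BlobToolKit will reveal whether gut contents or symbionts took much of the yield, and flow cytometry will show whether the genome is larger than assumed. Below about 30x, you probably need more sequence.

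I would check assembly size, BUSCO duplication and read N50 first, as these take only a few hours. If the assembly is undersized, also check the run log for a separate read correction step, since replacing Canu's own correction with CONSENT can fragment contigs and lose sequence. Correcting first can fragment miniasm assemblies too. In either case, compare with a polished assembly from raw reads before resequencing.

If the checks point to pooling, the most reliable fix is about 30x HiFi from one beetle, using a low-input library, or an amplified one if the species is tiny. Use a fresh or flash-frozen pupa or an adult with its gut removed, and extract gently with wide-bore tips. In an XY species, a female gives full X coverage but no Y. If you must pool, use a few siblings from your most inbred line. Keep some extra animals frozen for Hi-C scaffolding and RNA-seq, which need not come from the same individual.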